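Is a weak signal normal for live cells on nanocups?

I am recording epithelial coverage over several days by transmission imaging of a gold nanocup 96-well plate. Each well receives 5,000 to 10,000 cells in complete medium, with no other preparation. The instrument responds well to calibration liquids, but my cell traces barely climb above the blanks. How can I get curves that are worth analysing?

You probably have too little cell material touching the gold, which is the only place the sensor sees. Apply 50 µL of sterile 100 µg/mL polyethyleneimine (PEI) per well for two hours at 37°C, and wash twice with sterile water to remove toxic free polymer. With Caco-2, this film generally improves adhesion and signal over bare gold in serum, poly-L-lysine or collagen IV. Then seed 20,000 cells for a stable trace, as 10,000 gives patchy readings. Not every lab sees the gain, so run bare wells alongside to check.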